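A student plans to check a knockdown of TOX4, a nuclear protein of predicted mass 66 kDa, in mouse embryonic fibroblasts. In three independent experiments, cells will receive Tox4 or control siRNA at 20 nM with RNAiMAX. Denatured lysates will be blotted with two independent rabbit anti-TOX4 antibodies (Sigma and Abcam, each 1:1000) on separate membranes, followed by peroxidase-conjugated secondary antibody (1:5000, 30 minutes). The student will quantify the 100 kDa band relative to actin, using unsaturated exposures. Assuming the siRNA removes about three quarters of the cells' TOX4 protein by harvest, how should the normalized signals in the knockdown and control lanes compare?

My first question is whether a 100 kDa band can be a 66 kDa protein. Sizing by SDS-PAGE assumes that a protein binds detergent and migrates like the fairly typical proteins used as markers. TOX4 has extensive low-complexity, proline-rich sequence and charged stretches, features that commonly slow migration. An apparent mass near 100 kDa is therefore reasonable, and anomalous mobility does not affect proportionality between amount and signal.

Could the band still be a cross-reacting protein? Two independent antibodies would both have to recognize an unrelated species at the same position, which is unlikely. It would also have to be substantial: a contaminant supplying a fifth of the control signal would move the remaining fraction only from 25% to 40%. Agreement between the separate membranes would argue against even that.

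I also wonder whether a chromatin-associated protein could be lost during extraction, but denaturing lysis should recover it, and equal fractional losses would cancel between lanes.

I expect the actin-normalized 100 kDa signal in knockdown lanes to be about one quarter of the control with both antibodies. That drop would itself support the band's identity as TOX4.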